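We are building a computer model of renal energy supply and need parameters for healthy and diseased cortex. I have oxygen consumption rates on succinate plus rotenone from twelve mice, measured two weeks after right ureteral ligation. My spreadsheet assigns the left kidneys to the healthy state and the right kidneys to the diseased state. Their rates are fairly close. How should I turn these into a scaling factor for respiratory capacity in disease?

Your healthy parameter has to come from sham-operated animals. Two weeks of obstruction can substantially depress respiration in the other kidney too, which would push your factor toward one even if both kidneys were badly affected.

Operate on fresh ligated and sham groups concurrently, then assay their mitochondria side by side at matched protein concentration. Calculate the factor as mean obstructed rate/mean sham rate, with a confidence interval. Give the unligated kidney its own factor against sham. Your current spreadsheet can constrain only the ratio between sides.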